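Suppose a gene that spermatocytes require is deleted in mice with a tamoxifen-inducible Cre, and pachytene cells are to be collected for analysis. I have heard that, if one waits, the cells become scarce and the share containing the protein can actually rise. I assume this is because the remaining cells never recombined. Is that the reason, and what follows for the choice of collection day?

Let N(t) be the number of target cells per tubule on day t after dosing, and f(t) the fraction lacking the protein. The useful yield is N(t) × f(t). Initially f rises as protein decays, while N changes little. Once deficient cells die faster than they are replaced, the yield falls, and their selective loss can lower f too.

For Hnrnpa2b1 deleted by Ddx4-CreERT2 in adults, most spermatocytes are negative on day 2. Apoptosis then removes nearly all late pachytene cells by day 6, when most remaining pachytene cells are positive, although zygotene cells are still depleted.

Your explanation is plausible: zygotene arrest of deficient cells would leave unrecombined cells to populate pachytene. But a recombined cell still holding old protein would also stain, so staining does not establish it. The yield is low under both accounts.

The rule is therefore to collect as soon as f is adequate, while N is high. Use day 2 for that model. For another gene or driver, measure N and stage-specific f against tamoxifen-treated controls on days 0, 2, 4 and 6, and choose the first day with enough cells, most of them negative.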